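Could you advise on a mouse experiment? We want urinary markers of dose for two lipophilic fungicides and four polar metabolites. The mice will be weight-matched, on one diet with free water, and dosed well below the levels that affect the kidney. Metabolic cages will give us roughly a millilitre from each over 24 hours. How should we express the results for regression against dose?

Renal injury would be most reviewers' first question, but your dose range puts that aside. What catches my eye is that the obvious normalising quantity is hard to measure, and the nuisance it represents is already partly controlled. Adjusting under those conditions can exchange a small source of scatter for a larger one.

Here that quantity is urine volume. A few stranded drops are a sizeable share of a millilitre, while uniform care and day-long sampling probably smooth out much of the dilution. Calculating amount excreted could make a useful marker look poor.

In uniformly housed rats, that calculation can weaken the dose relationship for most analytes, and helps even polar metabolites little, if at all. For mice this is only a suspicion, so start with concentration and test it. First see whether volume shifts with dose. Then, for each analyte's detected values, subtract the dose-group means from log concentration and log volume, and regress the concentration residuals on the volume residuals. Multiplying reduces log-scale scatter only if the slope is below −0.5. Switch only where a bootstrap within dose groups also supports a better R².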